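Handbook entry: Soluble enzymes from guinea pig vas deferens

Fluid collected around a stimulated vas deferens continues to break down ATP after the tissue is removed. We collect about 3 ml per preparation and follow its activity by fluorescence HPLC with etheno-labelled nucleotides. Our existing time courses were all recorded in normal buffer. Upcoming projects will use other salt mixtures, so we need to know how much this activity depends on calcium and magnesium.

Measure ATP breakdown and ADP breakdown separately in every buffer. NTPDases accept either ion, which suggests that removing calcium should slow everything slightly. However, in the mixture released from bladder lamina propria, EGTA with magnesium speeds ATP hydrolysis while blocking ADP hydrolysis. Findings differ among laboratories, so establish the direction of each step for this tissue.

1. Collect in normal buffer and remove the tissue before changing ions. This keeps effects on enzyme release out of the comparison.
2. Concentrate 3 ml to 80 µl on a 10 kDa filter, wash twice with test buffer, and make up to 200 µl. Wash controls identically, because spinning can cost activity.
3. Compare 1.8 mM Ca²⁺ plus 1.2 mM Mg²⁺, calcium alone, magnesium with 5 mM EGTA, and EGTA with neither ion. These separate the ions' contributions. EGTA plus 5 mM EDTA provides a negative control.
4. Start one reaction with 2 µM etheno-ATP and another with 2 µM etheno-ADP at 37°C. This step matters most, because only the second reaction tests ADP removal directly.
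5. Sample every two minutes for ten minutes to catch early differences, then less often up to an hour. Quench in cold pH 4 buffer.
6. Express each HPLC species as 100 × its amount / total etheno-purines. Compare whole curves with matched controls and enzyme-free substrate, which reveals impurities and spontaneous breakdown.
7. Check any ADP buildup against both ATP loss and the ADP reaction, since faster production and slower removal can coincide.
8. If AMP forms from ATP but not from ADP, try an ENPP inhibitor. Direct cleavage of ATP to AMP can conceal a blocked ADP step.
9. Run calcium add-back and calcium omission without EGTA before attributing an effect to calcium, because EGTA also binds trace metals.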